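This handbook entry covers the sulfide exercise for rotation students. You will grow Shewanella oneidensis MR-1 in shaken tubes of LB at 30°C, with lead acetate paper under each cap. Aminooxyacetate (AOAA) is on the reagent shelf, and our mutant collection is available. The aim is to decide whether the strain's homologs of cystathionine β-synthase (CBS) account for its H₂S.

1. Grow tubes with and without 50 μM AOAA. Expect more H₂S with it here, although it is a CBS inhibitor. These homologs are annotated as cysteine synthases, and AOAA likely blocks sulfide consumption by CysK.
2. Compare unsaturated papers per unit of cell density, since saturation hides increases.
3. Interpret a repeatable rise using wild-type, cysK deletion and complemented strains. Deletion raises H₂S and complementation reverses this, showing that cysK limits net release.
4. Whenever CBS rests on homology, allow for either direction, and never assign production from AOAA alone.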